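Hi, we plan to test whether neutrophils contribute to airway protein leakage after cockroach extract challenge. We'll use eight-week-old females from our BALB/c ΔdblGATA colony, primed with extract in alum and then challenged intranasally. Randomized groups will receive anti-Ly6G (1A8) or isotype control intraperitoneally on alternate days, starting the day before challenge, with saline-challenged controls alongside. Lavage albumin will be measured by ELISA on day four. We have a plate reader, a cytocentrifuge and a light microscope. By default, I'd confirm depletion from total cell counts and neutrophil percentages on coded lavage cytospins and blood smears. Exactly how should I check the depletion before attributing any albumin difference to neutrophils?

What we score on these slides is nuclear shape and cytoplasmic staining, so let's ask how neutrophils could be present yet go uncounted. Injected 1A8 can mask Ly6G and make surviving cells vanish from a flow cytometry gate, but it cannot hide a nucleus. Our microscope avoids that problem.

We might also confuse neutrophils with eosinophils, which normally flood the airway after alum priming and allergen challenge and can have similarly ringed or lobed nuclei. However, ΔdblGATA mice essentially lack eosinophils, so that ambiguity largely disappears. Young neutrophils released during depletion are less segmented, but their band or ring nuclei remain recognizable and belong in an ordinary neutrophil count.

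A falling percentage could simply reflect more macrophages or lymphocytes. Multiplying by total cell counts removes that explanation, and coding the slides protects against biased calls. Few neutrophils in lavage could also mean a weak challenge or cells failing to enter the airspace. The challenged isotype and saline groups tell us whether recruitment occurred, while blood tells us whether circulating cells were actually reduced.

That leaves timing. Neutrophils can rebound during prolonged antibody treatment, but we start before challenge, redose on alternate days and finish on day four, in a background where 1A8 generally works well. Escape becomes more likely as treatment continues, so low terminal counts in both compartments are reasonable evidence that depletion held. If it did not, those same counts will show it.

The risk of mistaking failed depletion for success is low, and we should go ahead with your default check. At the albumin harvest, we count total leukocytes in blood and lavage, score the usual few hundred cells per coded, stained slide, and compare absolute neutrophil numbers between challenged 1A8 and isotype mice. A marked fall in both compartments, together with lower albumin, would support a neutrophil contribution to the leak.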